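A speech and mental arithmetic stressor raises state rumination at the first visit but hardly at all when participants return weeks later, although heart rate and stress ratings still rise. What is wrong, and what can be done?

Probably nothing is wrong with your procedure. Rumination can almost stop responding to a repeated stressor while heart rate and stress ratings still rise, so those can't confirm that you induced it. Lost novelty is a plausible but unproven reason: returners know that the panel is cold to everyone and that nothing followed last time, especially if they were debriefed.

Before declaring failure, check your baseline. Scores can fall between an early rest and the stressor, especially in habitual ruminators, hiding a rise. Whether that explains flat second visits is uncertain, so add a rating immediately before the stressor, keep the resting one, and check against both. People who know what is coming may also arrive already brooding. If so, give them 20 minutes to settle and analyse post-stress scores adjusted for baseline.

They may also have less opportunity to ruminate. Second visits often run faster, with more chat and earlier packing up. Fix the recovery period at 10 to 15 minutes alone, without phones or forms, then ask about thoughts during that period. Match the baseline rest to it.

Plot raw scores by visit and trait group: a higher second baseline suggests anticipation, and timestamps will reveal a shortened recovery. Count reliable increases, decreases and unchanged cases separately, remembering that a decrease may predate the stressor. Then ask a few returners what they believed about the panel and thought about afterwards.

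If you are testing a treatment, the safest fix is a single exposure with parallel groups, since counterbalancing cannot restore a missing response. For data already collected, report the condition by order interaction and a comparison of first visits alone, with its lower power.

If you must repeat it, try making the second evaluation new and personally meaningful. Use unfamiliar panellists, a different speech topic, such as a personal failure and what it says about them, and new arithmetic. At both visits, say that the recording will be rated and leave the verdict pending until after the last measurement. With ethics approval, postpone debriefing and reassurance until the end of the study, and counterbalance the versions. Neither this nor a longer gap is sure to help, so pilot both visits in about ten people, measuring rumination itself.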